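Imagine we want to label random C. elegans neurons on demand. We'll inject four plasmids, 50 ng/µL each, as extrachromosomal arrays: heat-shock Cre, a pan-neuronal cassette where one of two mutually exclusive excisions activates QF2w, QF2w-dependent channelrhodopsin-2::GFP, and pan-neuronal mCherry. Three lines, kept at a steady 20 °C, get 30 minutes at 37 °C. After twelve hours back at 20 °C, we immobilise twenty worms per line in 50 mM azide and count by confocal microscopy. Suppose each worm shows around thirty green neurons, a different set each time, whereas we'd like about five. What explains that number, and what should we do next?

Thirty out of 302 neurons is about 10%, so I first ask what sets that fraction. An array carries many cassette copies, and one activating excision may be enough to turn a cell green. The count therefore mostly reflects how many neurons get enough Cre activity, with the choice between excisions being repeated across copies. Lowering the Cre dose should reduce it.

Could Cre be leaking without the shock? Leak would defeat that adjustment if it alone labelled five or more neurons. Heat-shock promoters are usually fairly quiet at a steady 20 °C, so I doubt it explains thirty, and unshocked siblings will reveal the floor. Azide is a stress, but minutes on a slide are too short for Cre, QF2w and then GFP to be made.

Array loss could also give different sets in different worms. To explain the number alone, though, it would have to leave only about thirty neurons carrying the array across all three lines. That is unlikely, and broad mCherry expression would rule it out.

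My reading is that thirty minutes at 37 °C induces enough Cre to switch a random tenth or so of the neurons. I would next shorten the shock, comparing 0, 5, 10, 15 and 20 minutes with the original 30. I would not simply divide the time by six, because warming lags and induction is nonlinear. I would choose the line and duration giving about five green neurons, and recount at 24 hours to check that labelling stays sparse.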